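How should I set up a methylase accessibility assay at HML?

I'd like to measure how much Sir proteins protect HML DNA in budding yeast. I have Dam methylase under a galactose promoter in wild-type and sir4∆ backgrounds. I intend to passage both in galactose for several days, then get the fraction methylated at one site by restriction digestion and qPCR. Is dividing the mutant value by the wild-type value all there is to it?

The several days in galactose are what catch my eye. With abundant T7 polymerase as the probe at HMR, continuous galactose growth shows only about 2.5-fold repression, whereas two hours of induction shows about 200-fold. It isn't established that methylases or HML behave this way, so test yours before interpreting a small ratio.

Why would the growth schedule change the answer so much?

The cause is unknown. Plentiful polymerase may capture the promoter during brief openings, or history may matter, such as entering stationary phase with polymerase present. The leak remains small over eight hours, so elapsed time may not be the whole explanation.

Grow both strains in 2% raffinose with any selection to roughly OD600 0.7. Collect uninduced cells, add galactose to 2%, and take an early time course at steady density. Check for equal enzyme induction and a strong sir4∆ signal at two hours. Compare that sir4∆/wild-type ratio with the one from your passaged cultures, harvested at matching density.

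Keep passaging if they agree. If early protection is much stronger, switch to timed induction and quote the time.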